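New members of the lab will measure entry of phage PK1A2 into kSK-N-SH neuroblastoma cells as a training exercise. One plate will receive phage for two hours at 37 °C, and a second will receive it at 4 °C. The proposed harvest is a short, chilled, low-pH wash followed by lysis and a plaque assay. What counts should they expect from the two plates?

With that harvest, expect plaques from both plates, even though cold inhibits uptake. PK1A2 binds polysialic acid at either temperature, and chilled acid leaves phage attached. The cold plate will therefore appear to have taken up phage, and the warm plate's count will be inflated. Expect altered cell morphology as well. Proteases are no dependable way to kill the remainder, since trypsin, subtilisin and proteinase K inactivate free PK1A2 only partly, if at all.

Use the harvest below, which removes all visible surface phage. Follow all of it, because the warmth, medium and number of washes may contribute to its success.

1. Wash twice with culture medium to carry away unbound phage.
2. Incubate in medium with 1 mg/mL polysialic acid for three rounds of five minutes at 37 °C in 5% CO₂. The soluble polymer competes with the cell surface for the phage.
3. Wash five times with PBS to remove released phage.
4. Trypsinize briefly to collect the cells, centrifuge at 400 × g for four minutes, and wash twice with PBS to reduce carryover.
5. Lyse one portion in a buffer that preserves infectivity, so that internal phage can form plaques. Titer an equal, unlysed portion to measure what is still outside.
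6. Calculate internalized plaque-forming units as the lysed count minus the unlysed count, so that residual outside phage is excluded.
7. Verify removal in extra wells loaded with fluorescent phage at 4 °C. Compare no stripping, stripping without competitor and the full protocol, which should leave only background at the surface.

Now expect the warm plate's unlysed titer to be a small fraction of its lysed titer. The cold plate should give a lower corrected count, though perhaps not zero, since uptake starts within 15 minutes of warming and some phage may enter during step 2. Harvest both plates this way and compare their corrected counts.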